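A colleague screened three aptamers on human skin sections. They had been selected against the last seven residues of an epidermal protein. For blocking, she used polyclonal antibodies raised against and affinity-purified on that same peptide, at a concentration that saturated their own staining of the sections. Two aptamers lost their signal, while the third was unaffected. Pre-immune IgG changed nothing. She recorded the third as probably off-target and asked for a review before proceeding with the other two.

Her reading is sound. Unblocked staining is ambiguous when the peptide is long enough for antibodies to occupy one stretch while an aptamer binds another. That can happen at around 14 residues, because a linear epitope may take up only seven or eight.

Here the entire peptide is seven residues long, about the size of a single epitope. An antibody bound there leaves no realistic room for an aptamer to bind beside it. An assay for simultaneous binding on antibody-coated beads would therefore add little to the decision.

The ordinary controls are also in place. The antibodies were used at saturation, the loss of two signals shows that blocking worked in these sections, and the pre-immune result argues against a general effect of IgG. The simplest explanation for the third signal is binding to something else in skin.

She should set that aptamer aside and move on with the other two as planned. Her word "probably" should stay in the record, since blocking does not identify what the rejected aptamer binds.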